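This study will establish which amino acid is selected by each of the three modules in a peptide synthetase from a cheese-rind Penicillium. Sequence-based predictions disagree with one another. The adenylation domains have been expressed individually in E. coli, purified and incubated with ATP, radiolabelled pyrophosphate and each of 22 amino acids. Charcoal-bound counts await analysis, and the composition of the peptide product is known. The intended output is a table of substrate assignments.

Domains with clear exchange profiles will proceed directly to confirmation. Any domain lacking signal will first undergo hydroxylamine trapping against all 22 substrates. Exchange depends on reversal of adenylation and can miss a functional enzyme, whereas trapping requires only adenylate formation. The frequency of such misses is not established.

Trapping reactions will run for 16 hours at 30 °C, and hydroxamates will be measured as iron complexes at 540 nm. After subtraction of substrate-matched no-enzyme blanks, scores within each domain and assay will equal 100 × net signal / highest net signal. The leading substrate must clearly exceed the no-amino-acid control. Initial rates will settle near ties.

Confirmation will use intact masses of constructs bearing the cognate phosphopantetheinylated thiolation domain. Shifts will be interpreted as n × (amino acid mass − 18.01 Da) for n residues. Because multiple additions can conceal single loading, amino acid and ATP will be restricted to roughly two equivalents per protein. Assignments will then be checked against product composition.

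Construct redesign and panel expansion will be reserved for domains that fail both screens.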